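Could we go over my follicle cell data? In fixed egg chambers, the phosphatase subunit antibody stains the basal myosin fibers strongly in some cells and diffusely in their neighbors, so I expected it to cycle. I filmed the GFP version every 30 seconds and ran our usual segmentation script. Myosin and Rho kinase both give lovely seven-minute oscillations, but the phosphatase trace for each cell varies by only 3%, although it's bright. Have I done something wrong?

Your imaging is probably fine, but I suspect the script averages over the whole cell. Myosin phosphatase shifts toward the myosin-rich patch during each pulse while its total basal level barely changes, which fits your staining. Any mask covering most of the cell cancels local gains against losses. Myosin and Rho kinase show up because their basal totals rise and fall.

You can test this with the existing movies:

1. Take only the basal planes, subtract background, and make a kymograph across the fibers. Look for stripes that sharpen and fade every seven minutes.
2. Place a small square on the brightest medial patch of the time-averaged myosin channel. Keep it fixed relative to the cell, since reselecting pixels each frame can create a rhythm. Plot phosphatase intensity inside it alongside the whole-cell basal mean.
3. Also plot the phosphatase's pixel standard deviation divided by its mean, excluding cell borders. This check is independent of the square's placement.
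4. Cross-correlate these measures with myosin, or average cycles aligned on myosin peaks if they are noisy. Expect the local trace to share myosin's period and trail by about a minute.

If these are flat too, stain the GFP line with your antibody. Fibers that stain but lack GFP suggest that the tag disrupts localization. If the construct is overexpressed, excess free protein may swamp the bound pool, so try weaker expression or an endogenous tag. If GFP sits steadily on fibers, the differences between fixed cells may be stable ones, and the phosphatase's activity could still cycle.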